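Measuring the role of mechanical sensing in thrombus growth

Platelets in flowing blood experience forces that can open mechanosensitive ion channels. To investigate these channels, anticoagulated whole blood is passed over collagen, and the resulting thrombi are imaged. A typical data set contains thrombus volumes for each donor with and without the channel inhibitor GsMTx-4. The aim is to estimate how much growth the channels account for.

An inhibitor's effect includes everything it inhibits. GsMTx-4 at 2.5 µM lowers calcium responses through ATP-gated P2X1 channels by about two fifths. Because ectonucleotidases keep P2X1 functional in whole blood, where it supports roughly a third of thrombus volume, comparison with vehicle alone can credit too much to mechanical sensing. These sizes are approximate and should be checked locally.

The remedy is to measure what GsMTx-4 does after P2X1 has been silenced.

1. Establish that 1 µM NF449 abolishes the calcium rise evoked by 10 µM α,β-methylene ATP in washed, Fura-2-loaded platelets supplied with external calcium and 0.32 U/mL apyrase.
2. Divide each donation among vehicle (C), 2.5 µM GsMTx-4 (G), 1 µM NF449 (N), and the combination (NG), keeping solvent equal.
3. Calculate 100 × (1 − NG/N) from each donor's volumes. This is the percentage sensitive to GsMTx-4 with P2X1 blocked.
4. Also give 100 × (N − NG)/C, the same loss relative to untreated blood.

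An NG volume below N shows action beyond P2X1, although it does not identify the channel responsible.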